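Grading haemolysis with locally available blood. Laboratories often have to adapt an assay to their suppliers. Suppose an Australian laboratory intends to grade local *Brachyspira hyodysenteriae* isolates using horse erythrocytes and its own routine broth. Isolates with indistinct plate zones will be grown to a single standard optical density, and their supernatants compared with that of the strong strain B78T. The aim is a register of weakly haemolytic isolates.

A grade obtained at one density may not hold at another. With sheep erythrocytes, a plate-weak European isolate can fall short of B78T at OD600 0.25 and yet match it at 0.55. This remains unproven for Australian lineages, horse cells and other broths, but the same two densities are the place to begin.

Collect supernatant at OD600 0.25 ± 0.05 and again at 0.55 ± 0.05, treating B78T and a recognised weak strain identically. Measure haemoglobin release at 450 nm against fresh broth and 2% Triton-X controls. To check the local materials, verify that the two control strains are distinguishable at both densities. Then compare each candidate with B78T from the corresponding harvest.

A match confined to the denser sample may reflect the assay's upper limit. Prepare parallel twofold dilutions of the candidate and B78T, and accept the match only if it persists in the range of partial lysis.

Register confirmed matches as weak/strong, with both measurements and the blood species. Reserve the plain entry "weak" for isolates that still fall short after the denser test.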